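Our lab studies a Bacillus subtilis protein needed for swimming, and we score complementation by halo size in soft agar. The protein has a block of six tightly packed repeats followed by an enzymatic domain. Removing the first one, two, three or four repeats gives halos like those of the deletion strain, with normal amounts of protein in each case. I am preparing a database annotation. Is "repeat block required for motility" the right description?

For now, use "partial removal of the repeat block abolishes complementation; requirement for the block unresolved." The strain you are missing is one with no repeats at all.

Packed repeats stabilize their neighbors. Taking some away can leave the others poorly folded, and they may then obstruct the enzymatic domain or drag it elsewhere in the cell without being degraded. Your four strains might simply reproduce this problem four times. If so, removing all six repeats could restore swimming. There is too little evidence to give odds, but it is easy to check.

1. Find the end of repeat six using a predicted structure and conservation among relatives.
2. Most importantly, express the enzymatic domain alone, starting at about three positions around that junction. Keep the promoter and ribosome binding site unchanged, and check abundance.
3. Make the reciprocal construct containing only the repeats.
4. Plate old and new strains with wild-type and null controls, incubating long enough to expose slow spreading. Scale halo size so that the null is 0% and wild type is 100%, then plot it against the number of residues removed. You are looking for a trough followed by a rebound. Do not discard a construct because it localizes abnormally.
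5. Retest any swimmer using independently built strains, since soft agar readily selects suppressors.
6. Express the inactive versions alongside the normal gene. Smaller halos point to dominant-negative interference. Unchanged halos cannot exclude leftover repeats blocking the domain attached to them.

If the repeat-free protein supports swimming, annotate the block as dispensable in soft agar and record any deficit. If every repeat-free version accumulates yet fails, "required" becomes more defensible, especially if partner binding or catalytic activity shows that the domain is folded. You could then probe the block more gently by changing a few conserved residues at a time to alanine in the complete protein.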